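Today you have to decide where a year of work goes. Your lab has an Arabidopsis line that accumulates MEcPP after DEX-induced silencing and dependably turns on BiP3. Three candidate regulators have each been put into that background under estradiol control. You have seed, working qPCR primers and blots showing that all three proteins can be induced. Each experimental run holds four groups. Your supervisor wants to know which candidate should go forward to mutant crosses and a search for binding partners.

Most of you would give each candidate line vehicle, DEX, estradiol or both, and pick the one where estradiol lowers BiP3 most. But estradiol can turn down this response in plants with no estradiol switch at all. The silencing still works and the MEcPP is still there, so nothing warns you. An inactive candidate then looks like a suppressor, and a real enhancer can look inactive because the two effects cancel. You could spend your year on the wrong gene.

So first, put the parent in every run. Groups one and two are the parent on DEX, with vehicle and with estradiol. Groups three and four are the candidate line under those same treatments. This is the step that matters most, and it is worth surrendering your unstressed baselines. If you have an empty-vector line in the silencing background, use it as the parent, because it also covers activation of XVE.

Second, germinate without estradiol, which can stunt seedlings. Then treat all groups together, with the mildest, shortest exposure that reliably gives protein.

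Third, subtract the BiP3 Ct from the reference Ct for every biological replicate, and call the group means y1 through y4.

Fourth, work out (y4 − y3) − (y2 − y1). That is the candidate's log2 effect with estradiol's share removed. A two-way ANOVA gives you its test and confidence interval as the genotype × estradiol interaction. Negative means suppression, and positive means enhancement.

Fifth, verify that silencing is comparable, and look at group three against group one for leaky expression or an insertion effect.

Now choose your candidate from those corrected effects and their intervals. Be prepared for none to qualify.

We have little evidence about estradiol's interference, and we know neither its mechanism nor its dose dependence, so inspect y2 − y1 each time. If estradiol almost erases the response, or you need long treatments, move to independent constitutive lines. And to learn what your winner does without stress, add vehicle-only and estradiol-only groups later.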